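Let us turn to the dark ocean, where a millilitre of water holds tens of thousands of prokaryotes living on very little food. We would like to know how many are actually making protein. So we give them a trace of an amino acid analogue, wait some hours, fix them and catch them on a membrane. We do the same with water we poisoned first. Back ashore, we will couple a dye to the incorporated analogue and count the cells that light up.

Now, a cell counts only if it outshines its surroundings, and these barely do. Follow the customary routine and you will call many working cells inactive.

So remember three choices. First, run the click reaction on the bare filter. Agarose applied beforehand roughly doubles background, perhaps by holding dye. If you need it for hybridisation, apply it afterwards.

Second, use picolyl azide, at 5 to 10 micromolar in fresh copper mixture, for thirty minutes in the dark. It chelates copper and reacts more efficiently. With standard azide, expect to find about half as many cells, and extra dye or copper won't rescue you.

Third, after washing, dry the filter face down on a slide coated with three percent gelatine and peel it away. Background falls to about a third.

Then count DAPI-stained cells carrying label, at one long exposure, keeping killed-control positives below two percent. These gains rest on limited replication, so compare spare wedges yourself and check transfer recovery. Below two thousand metres, you may still undercount.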